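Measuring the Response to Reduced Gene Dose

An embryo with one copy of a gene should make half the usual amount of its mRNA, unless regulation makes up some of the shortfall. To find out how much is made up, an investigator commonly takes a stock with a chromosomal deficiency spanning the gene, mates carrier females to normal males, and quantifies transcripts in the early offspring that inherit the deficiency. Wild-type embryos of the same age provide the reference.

This design varies the mother along with the dose. Because a deficiency removes many genes, her eggs may differ in ways that elevate even zygotic transcripts, making incomplete compensation seem complete at any sample size.

Perform reciprocal crosses, and base the estimate on the one in which fathers contribute the deficiency and mothers share the control mothers' genotype. Divide mean one-copy by mean two-copy signal to obtain R. Compensation equals 2R − 1. How widespread the maternal effect is remains unknown, so calculate both directions and present both when they differ.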